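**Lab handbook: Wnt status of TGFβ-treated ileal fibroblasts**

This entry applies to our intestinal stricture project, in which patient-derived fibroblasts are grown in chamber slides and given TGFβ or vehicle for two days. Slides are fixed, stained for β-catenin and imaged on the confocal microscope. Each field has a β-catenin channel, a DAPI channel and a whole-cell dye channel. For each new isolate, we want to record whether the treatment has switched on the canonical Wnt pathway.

A nucleus gets brighter whenever β-catenin builds up throughout its cell, whether or not Wnt target genes respond. TGFβ can cause such a build-up in fibroblasts, so score isolates on the per-cell nuclear:cytoplasmic ratio.

1. **Set up controls in every run.** Include vehicle, secondary-only, APC siRNA and non-targeting siRNA chambers. True activation also adds cytoplasmic β-catenin, so the knockdown tells you what size of ratio shift is realistic.
2. **Draw two compartments.** Use DAPI for the nucleus, and remove that area from the whole-cell outline to leave the cytoplasm. Each cell then supplies its own reference.
3. **Measure means and backgrounds.** Read both compartments in stained and secondary-only cells. Uncorrected background makes dim cells look more evenly stained than they are.
4. **Divide, cell by cell.** Use ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). This step matters most, because a proportional rise in both compartments drops out.
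5. **Summarise by independent run.** Pair treatment with that run's vehicle, since cells sharing a slide are not independent replicates.
6. **Enter both intensities with the ratio.** Higher nuclear signal with a higher ratio, as expected after APC knockdown, supports activation. General brightening with a level or slightly reduced ratio means the protein has accumulated without concentrating in nuclei.
7. **Recheck cells whose spreading has changed.** Shape affects cytoplasmic means, so a perinuclear ring should give the same verdict.
8. **Verify transcription in matched serum.** Use AXIN2 or TOP/FOP. Do not substitute dephosphorylated "active" β-catenin, LEF1, TCF7 or collagen I, because TGFβ can increase them all without activation.

Complete step 8 for every isolate, because laboratories disagree and TGFβ may activate the pathway in some cells. The evidence is mostly from a single line and time point, and supplies no numerical cutoff. Faint, short-lived or ligand-driven responses might escape detection. The ratio says nothing about noncanonical Wnt and can overlook transcriptional inhibitors such as ICG-001.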